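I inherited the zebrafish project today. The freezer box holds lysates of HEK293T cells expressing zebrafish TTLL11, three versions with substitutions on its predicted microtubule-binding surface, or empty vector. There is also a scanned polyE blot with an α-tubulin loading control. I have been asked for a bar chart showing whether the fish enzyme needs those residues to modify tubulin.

Before drawing boxes, I need to know which band is β-tubulin, and this scan cannot tell me. I could take the first band under α, but polyE sees glutamate chains on any protein. Human TTLL11 modifies something unidentified between α and β in these cells, even when its microtubule binding is weakened. If the fish enzyme does likewise, I could call essential residues dispensable. Subtracting empty vector would not save me, since that signal comes from the transfected enzyme.

The human evidence is only qualitative and may not carry over, so I will run human wild type and binding-defective I594W alongside. I expect I594W to keep the middle band while its tubulin signal fades.

I will use a tubulin-resolving gel at an unsaturated load, stain the polyE membrane for both α and β, and give anything between them its own box. For constructs expressed at similar levels, I will divide verified β polyE by total tubulin, subtract the empty-vector ratio, and scale to the similarly corrected fish wild type.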